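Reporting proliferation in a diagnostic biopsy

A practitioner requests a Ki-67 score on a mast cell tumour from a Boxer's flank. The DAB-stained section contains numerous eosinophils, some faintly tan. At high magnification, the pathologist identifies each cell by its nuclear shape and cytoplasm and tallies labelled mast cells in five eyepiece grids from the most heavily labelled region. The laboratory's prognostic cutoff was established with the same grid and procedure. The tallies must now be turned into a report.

The conventional hotspot score is appropriate for this specimen. Add the five tallies, divide by five, and report the mean number of positive tumour nuclei per grid. State the grid area and compare the mean with the laboratory's cutoff, interpreting it alongside histological grade and mitotic count. If the result is borderline, a second observer's count is useful.

Tan eosinophils matter when colour alone decides what is counted. Image analysis that cannot distinguish cell types may add nonspecifically stained granulocytes to the positive total, making an inflamed tumour appear more proliferative than it is. Reporting only intensely stained nuclei per mm² appears to lessen that error.

In this biopsy, however, a pathologist identified each cell before counting it. The eosinophils never entered the tally, so there is nothing to correct. Every mast cell with convincing nuclear labelling should remain in the score, including the paler ones. An added intensity restriction would lower the count and break its correspondence with the cutoff, which applies only to the procedure used to establish it.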